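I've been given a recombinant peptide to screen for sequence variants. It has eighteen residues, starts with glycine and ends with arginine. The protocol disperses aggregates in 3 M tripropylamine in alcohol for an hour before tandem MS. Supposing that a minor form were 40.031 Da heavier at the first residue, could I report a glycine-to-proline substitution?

I would be inferring sequence from a chemically treated sample, and treatment can generate signals that imitate real residues. DNA footprinting has such a trap: aminoallyl-dU, a stand-in for thymine, is cleaved by an unknown mechanism and can pass for exposed guanine.

If dispersal modifies my glycine, I'll undercount the correct peptide and report a variant that the cells never made. Tripropylamine, however new, can contain propionaldehyde, which adds C₃H₄ to N-termini. That is also precisely the difference between glycine and proline. Either would shift the b ions and spare the y ions.

So I'll split the sample among no base, ordinary base, and base left for 20 minutes at room temperature with 8 mol% n-propylamine. A true variant should survive in all three, whereas the adduct should show up only with ordinary base.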